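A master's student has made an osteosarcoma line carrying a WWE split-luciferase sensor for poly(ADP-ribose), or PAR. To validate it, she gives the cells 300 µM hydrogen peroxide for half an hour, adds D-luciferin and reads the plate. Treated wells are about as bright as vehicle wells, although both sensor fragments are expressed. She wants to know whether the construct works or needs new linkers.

**Does this plate justify rebuilding the construct?**

No. A healthy sensor can look just like this at 300 µM. Its useful range after half an hour is only about 12.5–50 µM, and more peroxide suppresses luminescence. Nor does the plate show that PAR has decayed, since the polymer can outlast this exposure. Oxidative interference with the readout is suspected but unproven.

**What should she change first?**

She should lower the dose, keeping the timing and construct. With room for one condition, she should use 50 µM, or 25 µM for extra margin. Because the window may shift with cells, density and medium, a doubling series from about 3 to 200 µM is better, with around eight wells each. She then exchanges the medium for one containing 150 µg/mL D-luciferin, waits four minutes, reads, and selects a dose on the upward slope.

**How can she attribute a response to PAR?**

She treats a matched line whose N-terminal fragment bears the nonbinding WWE mutation R163A, and calculates treated mean ÷ vehicle mean for each line at every dose. A rising sensor beside a flat mutant indicates PAR, whereas a drop in both indicates interference.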